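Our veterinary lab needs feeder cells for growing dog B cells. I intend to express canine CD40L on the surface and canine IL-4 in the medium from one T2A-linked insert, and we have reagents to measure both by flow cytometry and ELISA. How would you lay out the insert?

Most people would put IL-4 first to spare CD40L's binding end from the T2A remnant. However, a type II ligand placed behind a secreted protein can lose nearly all surface display while secretion appears healthy. Start with full-length CD40L, without a stop codon or added signal peptide, then T2A, then IL-4 with its own signal peptide. This default is borrowed from another protein pair, so compare both orders with separate plasmids at equal total DNA. Run intact-cell flow and ELISA around 48 hours, and reject any layout missing either product.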